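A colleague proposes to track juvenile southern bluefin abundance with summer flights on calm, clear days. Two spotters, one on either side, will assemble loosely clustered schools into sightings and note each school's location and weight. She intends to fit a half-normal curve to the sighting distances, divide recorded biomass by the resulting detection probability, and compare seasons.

This could correct for tuna she has already counted. In such surveys, sightings dwindle with distance while total schools and biomass stay roughly constant. Spotters may split near clusters and merge far ones, or schools found while flying out to sightings may offset distant misses.

She should first plot both totals in equal distance bands, with intervals from bootstrapped transects. A decline calls for a narrower strip or a detection model. If an important decline is excluded, she should start with uncorrected biomass per unit area across the flat range as her relative index.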